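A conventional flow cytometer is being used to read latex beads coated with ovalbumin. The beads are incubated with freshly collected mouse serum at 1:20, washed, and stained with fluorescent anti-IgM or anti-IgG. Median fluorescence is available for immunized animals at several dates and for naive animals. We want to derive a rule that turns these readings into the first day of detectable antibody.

The usual rule treats fluorescence as background plus bound antibody, which assumes the secondary reaches every target. Active complement probably coats bead-bound antibodies and obstructs it.

Write the signal as S = B + fA, where B is background, A is unobstructed antibody signal and f is the accessible fraction. In unheated serum, f can be roughly 0.1 to 0.5. Passing cutoff C requires A > (C − B)/f. Strong samples still pass, but weak ones fail, so onset looks late.

Dilution raises f while lowering A, which can rescue abundant IgG but not scarce IgM. To raise f while preserving A, heat serum once at 56°C for 30 minutes, then dilute 1:20.

Heating can also raise the cutoff. Recalculate C for each isotype as the mean plus three standard deviations of about 25 identically heated negatives. Onset is the first sampled day above C.

This model is approximate, and laboratories report mixed results. Run heated and unheated aliquots from 1:20 to 1:160, and adopt heating throughout only if weak positives separate better from negatives.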